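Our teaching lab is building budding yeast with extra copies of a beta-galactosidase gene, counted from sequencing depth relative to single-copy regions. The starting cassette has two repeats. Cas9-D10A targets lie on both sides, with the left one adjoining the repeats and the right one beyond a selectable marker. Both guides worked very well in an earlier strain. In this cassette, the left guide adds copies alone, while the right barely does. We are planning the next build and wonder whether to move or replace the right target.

The marker between the right target and the repeats is the telling detail. Distance may be why a formerly strong guide is weak here, and that weakness could be useful. Test the existing pair before rebuilding.

To see why, start with what sequencing depth records. Nicks break replication forks, and forks that restart out of register add repeats. A guide's solo rate thus describes that nick at that position, and does not measure what it contributes when the other flank is also nicked.

Let L and R be the solo rates and P the paired rate. Independent nicks would give P = L + R, so a negligible R would seem worth repairing. But the nicks interact. A weak partner can roughly double a strong guide's gain, while two strong nicks can fall short of L + R or fail. Restoring the right side to full strength could therefore slow expansion. The mechanism is unsettled and the evidence covers few pairs, so estimate P directly.

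1. Prepare the present cassette with no guide, left only, right only and both. If possible, add a version with a moderate right target, aiming for a third to half of L, with its own controls. Keep an origin inside the repeat to aid expansion.
2. Induce at least three cultures of each for about three days.
3. Add log2(final density / initial density) over all passages to count generations.
4. Convert depth to mean copies, and divide final minus initial copies by generations to obtain L, R and P.
5. Calculate P / (L + R). A value above one suggests synergy, which you can test as the interaction in a two-way ANOVA with multiple-comparison correction.
6. Keep the design with the largest P, whatever its ratio. Use long reads to establish that the added copies are tandem, and pick clones by enzyme activity.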